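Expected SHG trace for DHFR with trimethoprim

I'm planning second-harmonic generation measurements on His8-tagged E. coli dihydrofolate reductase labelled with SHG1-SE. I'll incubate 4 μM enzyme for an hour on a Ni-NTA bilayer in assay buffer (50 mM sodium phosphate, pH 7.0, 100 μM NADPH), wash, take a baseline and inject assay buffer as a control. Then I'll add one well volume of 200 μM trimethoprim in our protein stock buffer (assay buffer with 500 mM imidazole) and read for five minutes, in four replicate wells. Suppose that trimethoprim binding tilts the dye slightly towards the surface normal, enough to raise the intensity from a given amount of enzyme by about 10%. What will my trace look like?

Your trace should stay roughly flat after the buffer control, then fall substantially after the trimethoprim addition, heading towards the bare bilayer background over seconds to minutes. The 10% rise will appear as a brief blip at most.

The fall comes from enzyme leaving the surface. Trimethoprim at a final 100 μM has no plausible way to strip a His8 tag from Ni-NTA, but adding one well volume of stock buffer also gives 250 mM imidazole, a standard eluting concentration. Released enzyme tumbles randomly and gives essentially no SHG. Because intensity scales roughly with the square of the surface density, losing only about 5% of the enzyme cancels your expected gain, and you should lose far more. Your control lacks imidazole, so all four wells could show a convincing drop that looks like a drug-induced conformational change.

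Make up the trimethoprim in imidazole-free assay buffer, and match any DMSO in the control injection. You should then see a quick rise to a plateau about 10% above baseline.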